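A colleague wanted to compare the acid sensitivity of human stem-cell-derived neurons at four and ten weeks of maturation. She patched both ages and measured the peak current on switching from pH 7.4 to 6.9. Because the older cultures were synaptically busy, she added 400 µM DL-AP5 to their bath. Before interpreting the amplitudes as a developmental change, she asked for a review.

Age is confounded with drug exposure. The L-AP5 in the racemate directly enhances the acid-sensing channel ASIC1a at mildly acidic pH, which could pass for maturation. She should record both ages in 50 µM D-AP5, match final pH within 0.02 units and verify the current with an ASIC blocker. Evidence in human neurons is lacking, so washing L-AP5 in and out is worthwhile. Any later oxygen-glucose deprivation assay also needs an ASIC-inhibited control, since even clean antagonists can increase glutamate and thereby aggravate ASIC-mediated injury.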